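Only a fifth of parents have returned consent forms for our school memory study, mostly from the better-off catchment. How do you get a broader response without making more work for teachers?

Make consent something a parent can give in a minute, and do the chasing yourself. Most unreturned forms have been mislaid, forgotten or found too daunting. In order of priority, I would do the following.

1. Cut the invitation to one plain page with yes and no boxes, with the full information attached and translations where needed. Explain that the memory games won't affect school marks.
2. Ask the office to send a phone-friendly consent link through its usual messaging system, with a line of support from the head. Supply the wording, plus reminders for one and two weeks later.
3. Attend drop-off or pick-up in the under-represented catchment with forms and pens. A short chat reaches parents who don't read letters, especially if a family liaison worker or familiar parent introduces you.
4. Offer a sticker for every returned form, whether it says yes or no, and provide a drop box that you empty yourself.

Clear the changes with your ethics committee in one amendment, and track returns by catchment so you know where to spend your time.

If the sample is still lopsided after three weeks, ask about opt-out consent with the child's own assent. It usually broadens participation most, but depends on your committee, the school and local data protection rules. Failing that, add another school in a less affluent area.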